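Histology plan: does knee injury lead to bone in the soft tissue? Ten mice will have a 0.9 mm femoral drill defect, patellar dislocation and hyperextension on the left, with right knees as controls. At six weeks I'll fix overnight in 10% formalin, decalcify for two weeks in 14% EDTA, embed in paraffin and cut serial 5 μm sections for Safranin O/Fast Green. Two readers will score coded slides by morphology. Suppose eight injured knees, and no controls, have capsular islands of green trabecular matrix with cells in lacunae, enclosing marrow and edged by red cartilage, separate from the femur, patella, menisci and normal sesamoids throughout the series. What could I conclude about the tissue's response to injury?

If a conclusion of new soft-tissue bone proved wrong despite clean control knees, the likeliest source would be the drilling. It can scatter bone and cartilage into the joint, and an unoperated knee cannot reveal this. A chip lodged in the capsule would stain green, contain lacunae and lie separate from the femur. To explain the result, however, such chips would have to mimic organised ossicles in eight of ten knees. Debris from a 0.9 mm drill is mostly small and irregular, and by six weeks tends to be resorbed or to persist as dead fragments with empty lacunae. Cellular trabeculae enclosing marrow and edged by cartilage instead indicate living, developing tissue. Debris or released marrow cells could have helped seed that growth, which affects its origin but leaves it new bone in an abnormal place.

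A second route to error is mistaking an osteophyte, an ossified meniscus or a sesamoid for a separate island. This is easy in a single section of a mouse knee, but the islands were followed through the series and were separate from those structures, so it is unlikely here.

Finally, Fast Green is not specific for bone, and decalcification removes direct evidence of mineral. Dense scar also stains green, but it does not form trabeculae around marrow. That architecture is sufficient to identify bone, and EDTA preserves it well.

The supported conclusion is that this combined injury induces heterotopic ossification in the knee capsule, present at six weeks in eight of ten injured knees and none of the contralateral controls. The bordering cartilage is consistent with an endochondral route. The experiment does not establish which component of the injury is responsible or which cells formed the bone, but neither is needed to answer the question posed.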